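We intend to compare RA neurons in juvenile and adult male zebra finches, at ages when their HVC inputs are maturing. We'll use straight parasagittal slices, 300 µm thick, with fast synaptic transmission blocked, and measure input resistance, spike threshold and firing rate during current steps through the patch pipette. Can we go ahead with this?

With any fixed cutting plane, I ask whether the signal has to travel along something that the blade might interrupt. Long axons lying at an angle to a slice leave it, and stimulating their tract then recruits only part of the original input. This is probably why straight parasagittal slices seem to give smaller maximal HVC currents in RA than slices cut dorsal side down on a ramp of about 26°.

For that loss to distort a result, though, the measurement has to depend on those axons. Your stimulus enters through the pipette, your readout comes from the same cell's membrane, and fast synaptic input is blocked anyway. Tilting should matter little for intrinsic excitability.

So yes, go ahead. Mount the hemispheres flat, cut at 300 µm, choose healthy neurons within RA, and run the same current steps at both ages.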